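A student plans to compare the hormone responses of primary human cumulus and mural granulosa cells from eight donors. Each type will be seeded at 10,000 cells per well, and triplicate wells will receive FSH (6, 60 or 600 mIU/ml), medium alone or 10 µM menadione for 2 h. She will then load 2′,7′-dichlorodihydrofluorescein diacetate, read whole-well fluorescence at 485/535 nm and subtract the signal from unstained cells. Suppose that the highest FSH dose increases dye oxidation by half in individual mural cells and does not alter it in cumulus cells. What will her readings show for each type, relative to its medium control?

I need to work out whether a change in each cell survives being measured across a whole well. FSH does more than alter oxidation, since it raises cAMP, which can round up granulosa cells, and it promotes cumulus expansion. Could the loading and washing steps then remove treated cells selectively? Losing a third of the mural cells would cancel a 50% rise. However, rounded cells generally stay attached, and substantial matrix expansion takes longer than two hours. With established cultures and gentle washes, I expect much smaller losses, and there is too little time for proliferation to matter.

Next I consider the dye and the liquid around it. Serum esterases can cleave the diacetate, light and medium components can oxidise the product, and some dye leaks from cells. Unstained cells correct for autofluorescence from the cells, plastic and medium, but not for this extracellular signal. If it made up a fifth of the corrected control reading, a true 1.5-fold rise would read as 1.4, and even at half it would read as 1.25. It would have to dominate to hide the response, which is unlikely with ordinary serum-free loading, washing and prompt reading. A cell-free dye well would help gauge it.

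I also wonder whether the two cell types differ in size, esterase activity or dye retention. They may, enough to spoil a comparison of raw fluorescence, but those differences largely cancel when each is divided by its own medium control. Menadione and its solvent are confined to separate wells, so they should not affect that ratio.

At 600 mIU/ml, I expect mural wells to read clearly above their control, approaching 1.5-fold and perhaps roughly 1.3 to 1.5 after background dilution, while cumulus wells stay near 1.0. Menadione should raise both, and the supposition does not fix the responses to the lower FSH doses.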